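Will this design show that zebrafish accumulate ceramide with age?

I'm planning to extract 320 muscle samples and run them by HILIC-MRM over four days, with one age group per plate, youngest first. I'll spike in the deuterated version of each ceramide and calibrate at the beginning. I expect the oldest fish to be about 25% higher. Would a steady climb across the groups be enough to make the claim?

You could end up reporting a change in assay response as aging. In large HILIC-MRM batches, calibration slopes can drift, most often for sphingolipids, and even an exact deuterated match is no guarantee against it. Should your slope rise by a quarter, fish with identical ceramide levels would look about 25% richer at the end. Whether your muscle extracts behave this way is something the run needs to check.

First, distribute all ages across all plates. Then include at least one calibration curve per plate, at even intervals, and inject a pooled muscle quality control (QC) every 20–30 samples. Don't automatically merge the curves, because a merged fit leaves any trend in the results.

For each ceramide, graph the slopes alongside the QC analyte/standard ratios. When both are flat within replicate scatter, a single curve is fine. When only the slopes change, suspect your calibrators, as recalibration may make matters worse. When they track each other, compute (ratio − intercept)/slope from the curve closest to each injection, confirm that QC scatter falls, and test the age effect on those values.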